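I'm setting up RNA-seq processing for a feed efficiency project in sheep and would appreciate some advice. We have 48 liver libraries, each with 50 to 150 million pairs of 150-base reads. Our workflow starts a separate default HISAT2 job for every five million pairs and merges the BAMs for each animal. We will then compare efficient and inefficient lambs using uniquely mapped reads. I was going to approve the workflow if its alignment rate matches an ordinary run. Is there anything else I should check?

Yes, check unique reads and secondary alignments above all, because your proposed test can pass while both change. HISAT2 remembers splice sites as it works, and each job starts afresh. You might expect less junction knowledge to create more ambiguity, yet reported ambiguity goes down. The likely explanation is that a job overlooks a read's other possible locations and declares it unique. Such reads would enter your gene counts without being any more trustworthy.

Here is what I would do.

1. Count aligner processes per animal, however many nodes they occupy. Your rule gives between 10 and 30, so the amount of splitting varies with depth.
2. Settle on consistent chunking across lambs. A small number of jobs with many threads each, perhaps one per processor socket, is preferable.
3. Choose a typical library and align it whole, then at the lowest and highest counts you might use, currently 10 and 30. Don't extrapolate linearly, since four times as many jobs may not even double the effect.
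4. Count mapped records tagged NH:i:1 for unique reads, and use `samtools view -c -f 256` for secondary alignments. For each, take 100 × (merged − unsplit) / unsplit. See whether multimapped reads drop by about as many as unique reads rise.
5. Join the unique reads from the runs on name and mate, and tally those whose chromosome or coordinate differs. Compare mismatch rates as well.
6. Look into any shift that runs backward or greatly exceeds the rough guide of a percent or two more unique reads, a tenth fewer secondary alignments, and under one unique read in a hundred relocated.

Support for that guide is limited and comes from human data, so your species, longer reads and annotation could give different values. Using `--no-temp-splicesite` with one shared junction list should remove the cause, but that fix is unverified. If you try it, apply it to both whole and split runs and repeat the comparison.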